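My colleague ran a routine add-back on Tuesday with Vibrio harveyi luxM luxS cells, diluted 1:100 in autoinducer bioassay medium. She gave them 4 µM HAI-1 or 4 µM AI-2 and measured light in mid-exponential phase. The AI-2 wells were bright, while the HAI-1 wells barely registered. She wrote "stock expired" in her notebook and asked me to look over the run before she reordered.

Readings like these arise because several receptors phosphorylate one relay. HAI-1 partly inhibits its own receptor while the empty ones keep LuxR low. Her strain still makes CAI-1, but mainly around stationary phase, so these cells resembled a dark luxS cqsA mutant. Good HAI-1 should give only about a thousandth of the AI-2 light here. The run does not show that the stock expired.

I advised confirming that it is D-HAI-1, then crossing both signals at zero and 0.1–25 µM. The decisive wells contain 0.1–0.25 µM AI-2, where 0.1 µM active HAI-1 should roughly double the light. With R as blank-corrected light divided by optical density, she should look for R(both) exceeding R(HAI-1) + R(AI-2) − R(vehicle).

Results elsewhere are mixed, so she should check her strain both early and at 14–16 hours. Strong late light could include help from accumulated CAI-1. That remains an inference, which she can test in a triple synthase mutant with and without a CAI-1 source.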